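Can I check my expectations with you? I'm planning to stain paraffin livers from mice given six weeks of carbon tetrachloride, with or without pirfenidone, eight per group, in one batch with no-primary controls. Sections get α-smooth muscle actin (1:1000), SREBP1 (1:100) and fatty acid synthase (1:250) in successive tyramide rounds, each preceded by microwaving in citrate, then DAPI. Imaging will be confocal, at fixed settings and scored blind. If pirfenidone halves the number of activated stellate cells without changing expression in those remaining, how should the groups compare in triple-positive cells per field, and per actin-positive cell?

Actin goes first, so any of that antibody surviving into later rounds could paint stellate cells in the other two colours, and no-primary controls wouldn't reveal it. How likely is that to matter? Microwaving in citrate generally strips antibodies well while leaving the covalently bound tyramide, and your actin antibody is fairly dilute. Substantial carryover would also be conspicuous, with SREBP1 tracing actin fibres and vessel walls. Repeated heating might alter the later epitopes somewhat, but both groups get the same cycles in one batch, and you're supposing equal expression per cell. So those effects could shift the absolute fraction scored positive, but shouldn't create a difference between groups.

That leaves the arithmetic. With comparable fields, pirfenidone should give about half as many triple-positive cells per field, while the proportion of actin-positive cells that are triple-positive stays about the same. For illustration, 24 out of 40 would become 12 out of 20, which is 60% in both. Averaged per mouse, that's what fewer activated cells with unchanged expression should look like.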